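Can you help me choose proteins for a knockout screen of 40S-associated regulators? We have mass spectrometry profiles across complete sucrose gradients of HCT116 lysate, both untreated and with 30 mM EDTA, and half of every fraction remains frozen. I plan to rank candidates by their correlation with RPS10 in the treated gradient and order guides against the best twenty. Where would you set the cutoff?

Change the reference before choosing a cutoff. This EDTA treatment appears to remove practically all RPS10 from the 40S, so your ranking would favor ordinary soluble proteins at the top of the gradient. RPLP0 is also an unreliable reference, because part of it leaves the 60S.

Extract RNA from the frozen halves and map 18S and 28S separately for each condition, since treated subunits sediment more slowly. Confirm that the rRNA is intact and that EDTA collapsed the polysomes and 80S peak. Correct the protein signals for the share of each fraction analyzed, then rank against the 18S profile, using 28S to flag ambiguous overlap.

Plot RPS10 against 18S too. Its loss is known only from qualitative blots in one human line, and your data can check it. Any substitute reference protein must pass that same comparison.

Finally, retain candidates that accompany the 40S in untreated lysate but move upward after EDTA. Real binders can be released just as RPS10 is, so test their association independently before dropping them from the order.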